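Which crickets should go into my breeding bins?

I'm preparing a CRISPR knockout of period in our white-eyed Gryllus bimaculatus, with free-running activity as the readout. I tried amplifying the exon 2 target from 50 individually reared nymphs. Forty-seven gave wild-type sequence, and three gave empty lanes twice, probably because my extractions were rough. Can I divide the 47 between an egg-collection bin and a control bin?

A clean trace arises whenever at least one normal chromosome amplifies, and an empty lane can arise from either poor DNA or absent primer sites. A deletion segregating in your colony could therefore explain both results.

This strain can carry a period allele whose transcript lacks exons 2–10. Homozygotes resemble knockouts, with absent or weak, long rhythms in darkness, so they would spoil your controls. The evidence comes from a single colony, and how widespread the allele is remains unknown. Keep both sexes unmated while you check yours.

Start by amplifying exons 1, 2 and 3 and an unlinked quality control from every candidate, including the three failures. If exon 1 and the control work while exons 2 and 3 repeatedly fail, suspect a homozygous deletion. Map it with further amplicons, and sequence cDNA amplified from exon 1 to exon 16. Keep affected crickets apart as references.

Next, estimate what the traces might conceal. Assuming autosomal inheritance and random mating, q is the square root of the homozygote fraction, and carriers make up 2q(1−q). If your three are homozygotes, over a third of the colony could be carriers. If they are not, carriers are still possible.

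The decisive step is to demonstrate two copies in each breeder. Quantitative or digital PCR of exon 2 against a single-copy autosomal gene should give about 1 for intact crickets and 0.5 for carriers. Alternatives are PCR across the mapped junction, or crossing to a deletion homozygote, where genotyping eight offspring misses a carrier with probability 0.5⁸, about 0.4%. Validate your chosen test locally, ideally on known heterozygotes.

Finally, mate cleared animals as single pairs, and check offspring dosage and rhythms before filling the bins. Your guide cannot cut the deleted allele, and an edit opposite it looks homozygous, so require two copies and two edit-carrying parents for every homozygous call.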